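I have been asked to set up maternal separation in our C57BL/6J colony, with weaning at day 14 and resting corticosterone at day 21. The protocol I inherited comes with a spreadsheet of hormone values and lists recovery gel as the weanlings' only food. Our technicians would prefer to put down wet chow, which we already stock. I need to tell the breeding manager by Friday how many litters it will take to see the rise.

I cannot size this from the spreadsheet, even with a safety margin, because the food may decide whether corticosterone rises at all. Low-protein, vitamin-free gel alone tends to lower weight and raise the hormone, possibly through malnutrition, while wet complete chow can leave both near normal. The evidence is limited, so I will request several litters each for normal rearing, separation with gel and separation with chow, and compare litter means. If chow shows almost no difference, I will change the outcome, or use gel and report combined separation and nutritional stress.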